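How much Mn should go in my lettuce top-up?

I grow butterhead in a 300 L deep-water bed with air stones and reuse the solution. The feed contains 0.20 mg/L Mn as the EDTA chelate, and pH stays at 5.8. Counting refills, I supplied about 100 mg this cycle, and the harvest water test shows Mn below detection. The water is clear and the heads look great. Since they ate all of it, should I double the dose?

Raise it only if a tissue test shows a need. Lettuce can be well supplied while the water reads nothing.

Your 100 mg is a ceiling on uptake. The plants might contain all of it or less than half, even with EDTA, your pH and every other nutrient adding up. Precipitation or microbial oxidation could explain such losses, but neither is confirmed. Don't credit the difference to roots or knock off a set percentage.

Take representative whole plants and split them into young leaves, mature leaves and roots. Dry and weigh each portion and have it analyzed. Multiply each dry mass by its Mn concentration, add the results and scale to the bed. That is your uptake.

Test the fresh feed too, then check (uptake + Mn left in solution) / total Mn added. If that is low while other elements come to 90 to 110%, suspect a loss specific to Mn.

For a starting top-up concentration in mg/L, multiply your whole-plant target in mg/g by about 3 g of dry growth per liter transpired, assuming a greenhouse without added carbon dioxide.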